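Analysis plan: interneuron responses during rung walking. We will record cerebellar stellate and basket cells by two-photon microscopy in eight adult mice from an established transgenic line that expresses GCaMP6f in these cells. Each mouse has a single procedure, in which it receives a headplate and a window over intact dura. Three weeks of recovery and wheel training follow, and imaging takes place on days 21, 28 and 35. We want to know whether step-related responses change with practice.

We will keep this schedule. Imaging has to be brought forward when a local AAV injection drives heavy D3cpv expression from the synapsin promoter, because nearby interneurons may then last only about six days, or twelve with mannitol. Our indicator comes from an inherited transgene and no virus is injected, so surgery starts no such countdown. After the usual checks of window clarity and motion, we will match cells across the three sessions and estimate the change in step-related response with a mixed model, nesting cells within mice.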